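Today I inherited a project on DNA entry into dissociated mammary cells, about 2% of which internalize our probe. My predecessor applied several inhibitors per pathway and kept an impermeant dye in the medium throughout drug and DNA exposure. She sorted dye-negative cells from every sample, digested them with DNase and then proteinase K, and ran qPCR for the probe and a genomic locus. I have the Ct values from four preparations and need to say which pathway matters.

The 2% makes me pause. With so few cells contributing, a drug that damages membranes can let more DNA into the remaining cells than the competent ones ever held. Surface digestion does not reliably remove it, so a working inhibitor can appear useless or even stimulatory.

For that to happen, however, the leaky cells have to reach the PCR tube. The dye was present for the whole exposure, and only cells that excluded it were collected. Cells that opened up during the incubation were therefore discarded before extraction, and I can analyze these values in the ordinary way.

For each sample I will subtract the genomic Ct from the probe Ct, then subtract the corresponding difference for its vehicle control. Provided both assays amplify with close to full efficiency, relative uptake is 2^(−ΔΔCt). I will treat the four preparations as the replicates and calculate intervals on the Ct scale. If separate drugs against one pathway consistently reduce uptake, that is the pathway I will report.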